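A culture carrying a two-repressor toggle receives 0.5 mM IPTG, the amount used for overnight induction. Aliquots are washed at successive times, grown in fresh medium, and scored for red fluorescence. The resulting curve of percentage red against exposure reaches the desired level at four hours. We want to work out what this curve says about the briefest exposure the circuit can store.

Consider how a cell becomes red. Inducer weakens one repressor, allowing the opposing repressor, x, to accumulate. In a simplified model, x starts near zero, is made at a rate a(C) that depends on concentration C, and is lost with rate constant k:

x(t) = [a(C)/k][1 − exp(−kt)].

The state survives washout if x passes a threshold H. Provided a(C) exceeds kH, this takes

t = −ln[1 − kH/a(C)]/k.

When production barely exceeds kH, overnight induction succeeds, yet switching is slow. Raising production then cuts t sharply, which is how a fivefold dose increase could turn hours into about half an hour. Four hours is therefore just one point on t(C).

This mechanism is plausible but unproven, so measure the function. Cross 0.5, 1.25, 2.5 and 5 mM with 15, 30, 60 and 240 minutes. Wash twice, allow several doublings, and score cells against uninduced ones, confirming that a feedback-free control ends up off. Take the earliest adequate time at each dose, extending upward until a plateau or toxicity appears. Quote it with its concentration, switched fraction and time since washout.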